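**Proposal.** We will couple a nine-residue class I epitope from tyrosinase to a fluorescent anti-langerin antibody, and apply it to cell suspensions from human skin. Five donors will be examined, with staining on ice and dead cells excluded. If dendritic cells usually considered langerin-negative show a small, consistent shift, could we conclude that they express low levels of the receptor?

**Review.** This inference rests on a single modified reagent speaking for the original. Extra material can introduce or disrupt interactions, and one version alone cannot reveal which component is responsible. In yeast, a detection tag reportedly turns a mutation that eases cell-division defects into one that aggravates them, for unknown reasons.

Your equivalent of that tag is the tyrosinase peptide. Should it adhere to cells, you would announce a langerin-expressing population that does not exist.

There is precedent in mice, where a minimal ovalbumin epitope on a targeting antibody binds dendritic cells by itself. It stains receptor-negative cells even on ice and resists receptor blockade. Whether your epitope does so needs testing.

Please include peptide-free anti-langerin and an equally loaded isotype conjugate. Separately pretreat cells for 15 minutes with 100 µg/ml unlabelled antibody or 15 µM free peptide. Claim expression only if the shift persists without cargo and yields to receptor blockade. If it yields to free peptide instead, try a longer peptide or a genetic antigen fusion and repeat these controls.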